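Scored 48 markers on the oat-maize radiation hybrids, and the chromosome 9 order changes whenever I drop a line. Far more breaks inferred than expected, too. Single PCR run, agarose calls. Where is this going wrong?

Scoring errors are the likeliest cause. Each false call within a run of markers can add two breaks, so a few percent of errors will inflate and destabilize the map.

List isolated negatives and positives, and retype those first. If many flip, rerun everything in duplicate with an oat internal control, plus maize, chromosome 9 addition line, oat and water controls. Score unresolved disagreements as missing.

Breaks concentrated in one line suggest poor DNA or chimerism, so re-extract. Breaks concentrated at one marker suggest weak or multilocus primers, so drop it.

If the calls hold, you probably have too few informative lines. Merge identical patterns, build a framework at LOD 3, bin the remaining markers and compare with the B73 order.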